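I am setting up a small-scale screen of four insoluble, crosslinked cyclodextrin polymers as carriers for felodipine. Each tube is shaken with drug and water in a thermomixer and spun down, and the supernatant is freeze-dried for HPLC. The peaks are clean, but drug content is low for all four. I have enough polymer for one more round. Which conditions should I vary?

Most people would shake for longer, since water favours cavity binding. However, water dissolves very little felodipine, and your spin discards loaded particles. Getting the drug dissolved appears to matter more.

Vary the solvent and keep the solid. Check that each polymer stays insoluble and does not turn sticky in absolute ethanol. Mix 5 mg/mL polymer with 10 mg/mL fully dissolved drug in ethanol for 48 hours in darkness, then filter, dry and extract for HPLC. Loading can rise roughly tenfold. The evidence is narrow, so include water and 50% ethanol tubes, recovered identically.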